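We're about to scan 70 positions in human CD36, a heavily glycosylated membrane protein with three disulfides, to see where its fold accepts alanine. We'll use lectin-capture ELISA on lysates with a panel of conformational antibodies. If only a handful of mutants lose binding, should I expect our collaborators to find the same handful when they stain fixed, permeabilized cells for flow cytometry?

Don't assume so. With a glycan-rich viral membrane protein, cytometry can flag far more mutants than ELISA, though CD36 may differ. Neither readout is the proven standard for folding.

Bring both assays into their linear ranges using wild type. Then share replicate transfections of about ten ELISA passes, including buried and conserved sites, with your collaborators. In each assay, flag mutants whose entire panel falls below half of wild type. If you agree, keep ELISA, name it in your conclusions and spot-check important mutants. Otherwise, retest the region both ways and claim tolerance only with independent stability or functional evidence.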